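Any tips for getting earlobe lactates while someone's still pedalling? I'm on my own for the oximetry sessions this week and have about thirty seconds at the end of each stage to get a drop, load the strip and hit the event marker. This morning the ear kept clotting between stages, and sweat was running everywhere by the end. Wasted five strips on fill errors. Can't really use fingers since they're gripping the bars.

Get the ear properly warm first, because good flow fixes most clotting and fill errors. Use a warm pack for a few minutes, then make one good puncture in the lower edge of the lobe during the warm-up, with a safety lancet of around 21 gauge.

- Put a sweatband on the rider and point the fan away from that ear.
- Lay out gauze, strips and spare lancets beforehand, and load the strip just before the sampling window, within the meter's timeout.
- About 15 seconds early, rub the puncture firmly with gauze to lift the clot. If it won't flow, lance again, since hard squeezing distorts the reading.
- Wipe sweat off with water, dry thoroughly and discard the first drop, as sweat contains plenty of lactate.
- Steady your hand against their head, wait for a full bead, then hold the strip tip in it until the meter registers. Don't smear or top up.

Drop the event marker from that window altogether. Mark the start once, run stages by the clock and add the times afterwards.

If you're still missing samples, use a 30 second pause after each stage for everyone, and take your oximetry averages from just before it, because saturation rebounds quickly.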